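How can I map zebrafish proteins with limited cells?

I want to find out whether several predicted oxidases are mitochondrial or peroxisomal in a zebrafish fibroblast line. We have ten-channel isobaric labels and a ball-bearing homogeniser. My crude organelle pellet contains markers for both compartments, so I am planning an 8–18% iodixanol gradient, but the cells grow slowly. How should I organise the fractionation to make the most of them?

Try finely stepped differential centrifugation first. It needs roughly a quarter of the cells, and your mixed pellet does not rule it out, because location is read from a protein's pattern over all fractions.

Doubling a particle's diameter makes it sediment four times faster, other things being equal. That is probably why gently released mitochondria and peroxisomes can give clearly different patterns, even when they band close together in 8–18% iodixanol.

Homogenise in isotonic sucrose without detergent and clear at 200 × g. Take nine successively harder spins, finishing around 120,000 × g, and put the pellets and final supernatant in one multiplex per replicate. Divide each protein's signals by their total, then compare your oxidases with markers. Include endoplasmic reticulum (ER) and endosomes, which can resemble peroxisomes, and lysosomes, which can resemble mitochondria. ER and plasma membrane may also blur.

Direct support comes from one human line, and results vary among labs. Denser iodixanol after pelleting works well for mouse liver, for instance. Blot a small zebrafish run for both organelles before committing.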